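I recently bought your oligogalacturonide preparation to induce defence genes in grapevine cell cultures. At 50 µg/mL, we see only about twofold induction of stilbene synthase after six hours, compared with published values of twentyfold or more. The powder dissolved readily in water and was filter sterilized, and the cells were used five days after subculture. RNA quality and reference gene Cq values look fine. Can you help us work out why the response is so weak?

My best guess is that six hours misses the peak or that your controls are already induced, although the dose or preparation could also be responsible. I would check these in order:

1. Stilbene synthase transcripts can rise and fall within hours, so sample at 0, 1, 2, 4, 6 and 12 hours, with matched water controls.
2. Handling and medium changes induce this gene, shrinking the fold change. Dispense cells the day before, keep them shaking, and compare control Cq values with those of an undisturbed flask. Your primers may also amplify weakly responsive members of this large gene family.
3. The dose may be low for your line. Try 50, 200 and 500 µg/mL, checking that the medium pH stays constant.
4. Activity depends on chain length, with about 10 to 15 residues usually best, so compare our material with that in the published work. Dissolve it in water, since calcium can aggregate longer chains, and test an unfiltered portion for filtration losses.

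Include 100 µM methyl jasmonate as a positive control, with its own solvent control. If that also fails, try a fresh culture or different primers. If it works but the oligogalacturonides remain weak, please send us the lot number, your Cq values and the paper, so we can look into the batch and its suitability.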